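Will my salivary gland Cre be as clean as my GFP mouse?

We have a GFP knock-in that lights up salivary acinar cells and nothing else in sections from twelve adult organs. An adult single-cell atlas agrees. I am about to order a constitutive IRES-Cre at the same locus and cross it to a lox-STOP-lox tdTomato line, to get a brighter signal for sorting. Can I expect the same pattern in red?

**Best answer:** You can't tell yet. GFP shows recent expression, whereas Cre marks cells and their descendants permanently. Mouse Tnfrsf17 (BCMA) is confined to antibody-secreting cells in adults, yet a constitutive BCMA-Cre labels the whole animal, probably because 4- to 8-cell embryos briefly transcribe it.

Before ordering, look up your gene at each separate stage from oocyte through early post-implantation. A negative blastocyst doesn't clear it. Early transcripts warn of broad labeling without proving it, so if you find any, keep sorting on GFP or consider adult-induced CreERT2. Validate any new line's first reporter litter.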